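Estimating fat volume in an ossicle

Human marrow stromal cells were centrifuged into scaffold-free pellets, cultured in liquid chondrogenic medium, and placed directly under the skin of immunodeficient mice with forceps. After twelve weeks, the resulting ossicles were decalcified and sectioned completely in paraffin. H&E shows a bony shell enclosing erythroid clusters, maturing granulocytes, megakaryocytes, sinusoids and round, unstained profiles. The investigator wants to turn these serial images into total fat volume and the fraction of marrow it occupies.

Most people would trace the unstained profiles as adipocytes and add up their areas, and here that is correct. The reasoning starts with what can leave a hole.

Solvents empty a fat cell, leaving a thin outline. When cells are delivered in Matrigel, persisting gel can contribute similar profiles, so traced area equals fat plus gel, and perilipin and lipid stains are needed to separate them. These pellets went in without a carrier, making the gel term zero. The surrounding precursors, megakaryocytes and sinusoids also show marrow organization that a simple infiltrate lacks.

Choose a random starting section, then sample at a fixed distance d. On each sampled section, measure adipocyte area A, omitting tears and vessel lumens, and total marrow area M, including fat.

Each section represents a slab of thickness d, which holds approximately A × d of fat. Adding the slabs gives fat volume = d × ΣA. Marrow volume is likewise d × ΣM, so the fat fraction is ΣA / ΣM. Process all specimens alike, because shrinkage affects absolute volumes.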